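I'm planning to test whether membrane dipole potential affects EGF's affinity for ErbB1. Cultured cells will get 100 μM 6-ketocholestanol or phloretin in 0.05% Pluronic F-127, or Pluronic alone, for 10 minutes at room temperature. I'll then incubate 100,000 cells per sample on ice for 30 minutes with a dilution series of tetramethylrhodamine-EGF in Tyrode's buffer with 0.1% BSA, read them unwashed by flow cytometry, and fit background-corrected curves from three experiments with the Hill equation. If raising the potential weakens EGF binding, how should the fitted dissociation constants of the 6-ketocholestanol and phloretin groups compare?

The comparison begins with the modifiers entering the membrane, where 6-ketocholestanol raises the dipole potential and phloretin lowers it. The sterol should largely remain there during a cold incubation. Phloretin exchanges more readily, so some can escape into fresh buffer or bind BSA. Substantial loss is plausible, but it would move that group towards the control without reversing the order.

The labelled EGF can then remain in solution, stick to the tube, enter cells or bind surface receptors. BSA limits adsorption, and ice suppresses internalization and degradation. Receptor binding itself can deplete the free ligand: 100,000 cells with 100,000 receptors each hold roughly 0.17 nM of sites in 100 μl. That is modest against a dissociation constant of a few nanomolar, although a strongly overexpressing line would need a larger volume. Depletion, like incomplete equilibration at low concentrations, would tend to inflate the fitted constants, but is unlikely to invert them.

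At the receptor, the dye could conceivably sense the potential itself. However, the dipole field is confined largely to the membrane interface, whereas EGF binds the ectodomain out in the aqueous phase. The label would need to contribute substantial, treatment-dependent membrane binding to create the effect, which is unlikely for a dye tethered to a soluble protein. Any constant effect on affinity is shared by all groups.

In the cytometer, reading unwashed avoids losing bound ligand during washes. Background correction removes free and nonspecific fluorescence, and any uniform brightness change alters the fitted plateau without shifting the midpoint.

If raising the potential weakens binding, 6-ketocholestanol should therefore give the higher apparent dissociation constant, with its curve shifted to the right, and phloretin the lower. The Pluronic control should lie between them, although phloretin may be close to it.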